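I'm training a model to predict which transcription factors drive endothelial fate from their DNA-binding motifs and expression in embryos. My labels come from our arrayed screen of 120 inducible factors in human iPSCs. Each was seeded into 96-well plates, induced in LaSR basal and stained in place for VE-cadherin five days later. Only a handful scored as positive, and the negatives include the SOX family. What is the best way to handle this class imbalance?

Check the labels before reweighting them. SOX17 can drive endothelial conversion, but in cells that are never passaged it may score close to background. One sparse replating can bring it to roughly two cells in five. Base medium distorts labels too: ETV2 can be middling in LaSR basal and nearly complete in plain DMEM/F12. Your model could simply learn which factors tolerate your plate protocol.

Ask for a rerun in LaSR basal, mTeSR and plain DMEM/F12, using duplicate plates with the same added growth factors and uninduced controls. One plate stays undisturbed. The other is treated with Accutase on day 2 and replated at about 18,000 cells/cm² on laminin-511 fragment, in doxycycline plus 5 µM Y-27632. Label factors from their best condition, after checking that converted cell numbers rose along with percentages.

Many negatives may remain, since replating is mainly established for SOX17 in a single line. Reserve the negative label for expressed factors that fail across media, densities and induction lengths. Mark anything you cannot retest as unknown, and then see how much imbalance is left.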